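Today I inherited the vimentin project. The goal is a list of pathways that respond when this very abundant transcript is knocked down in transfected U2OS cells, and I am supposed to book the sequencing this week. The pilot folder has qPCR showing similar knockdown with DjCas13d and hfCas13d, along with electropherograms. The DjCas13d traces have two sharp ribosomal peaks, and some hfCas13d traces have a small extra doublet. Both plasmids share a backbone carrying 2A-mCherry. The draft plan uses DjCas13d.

A rushed pathway list could credit vimentin with hundreds of changes caused by the nuclease cutting other RNAs. A non-targeting control would not remove them, because that cutting starts with target recognition. Those sharp peaks offer no protection either, since DjCas13d can disrupt the transcriptome without fragmenting rRNA. Nor does the doublet disqualify hfCas13d, which is probably the cleaner enzyme.

Before booking anything, I will use the mCherry as a bystander. I need triplicate wells of each enzyme with matched vimentin spacers and with a non-targeting guide. At 48 hours, I will read fluorescence at one exposure and repeat the qPCR. Retention is the background-corrected red signal with the vimentin guide divided by the same enzyme's control signal. At similar knockdown, retention nearest one decides, as long as the enzyme-by-guide ANOVA interaction supports a difference. A tag blot of control wells will show whether the loser was merely overexpressed.

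Support for this proxy comes only from overexpressed targets, and vimentin is endogenous. If the ratios are close, I will sequence both enzymes with their own controls before interpreting any pathway.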